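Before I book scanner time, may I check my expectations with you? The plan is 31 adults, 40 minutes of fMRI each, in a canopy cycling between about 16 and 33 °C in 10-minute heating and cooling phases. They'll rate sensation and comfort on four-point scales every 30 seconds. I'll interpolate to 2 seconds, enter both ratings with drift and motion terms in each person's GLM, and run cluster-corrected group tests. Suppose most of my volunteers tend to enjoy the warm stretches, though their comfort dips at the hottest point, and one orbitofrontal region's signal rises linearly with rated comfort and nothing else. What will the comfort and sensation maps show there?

A GLM with both ratings entered together, without orthogonalising, estimates each one's effect with the other held fixed. Your volunteers like warmth, so the ratings will correlate. Could sensation then take some of comfort's credit? That would require the comfort regressor to miss part of the response, but your region follows rated comfort linearly. The correlation just makes individual estimates noisier, without biasing them, and the dip at peak heat helps separate the two. Across 31 people, the sensation coefficients should scatter around zero.

So I'd expect a positive orbitofrontal cluster in the comfort map, given adequate signal, and nothing there in the sensation map beyond the usual chance of a false positive.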